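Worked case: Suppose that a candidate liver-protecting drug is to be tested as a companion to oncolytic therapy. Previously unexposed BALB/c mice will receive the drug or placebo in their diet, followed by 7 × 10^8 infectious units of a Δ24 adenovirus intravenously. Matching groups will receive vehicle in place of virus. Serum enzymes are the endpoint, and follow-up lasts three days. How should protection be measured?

Begin by noticing that one readout may reflect more than one process. If those processes run at different speeds, the hour of measurement decides which is being studied, and an intervention may affect one while leaving the other untouched.

Two are relevant here. Incoming capsids probably cause the early enzyme rise, which tracks the death of Kupffer cells, the resident macrophages of the liver. Later injury is associated with viral gene expression. Some Δ24 vectors produce only the early rise in BALB/c mice, so a day-three sample might show nothing to protect against, and a useful drug would be discarded. Conversely, an early sample might credit the drug with full protection while serious damage was still to come.

Protection must therefore be measured both at about 12 hours and at 48–72 hours. Since reports from different laboratories conflict, first run the virus alone against vehicle at 6, 12, 24, 48 and 72 hours to learn which phases occur locally. Then bleed all four groups early and late, assaying ALT and AST for hepatocyte injury and LDH as a nonspecific sign of Kupffer cell death. Monitor weight and clinical signs throughout, with humane endpoints set in advance. Report each time separately, and claim protection only for a phase in which the virus injured the placebo group.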